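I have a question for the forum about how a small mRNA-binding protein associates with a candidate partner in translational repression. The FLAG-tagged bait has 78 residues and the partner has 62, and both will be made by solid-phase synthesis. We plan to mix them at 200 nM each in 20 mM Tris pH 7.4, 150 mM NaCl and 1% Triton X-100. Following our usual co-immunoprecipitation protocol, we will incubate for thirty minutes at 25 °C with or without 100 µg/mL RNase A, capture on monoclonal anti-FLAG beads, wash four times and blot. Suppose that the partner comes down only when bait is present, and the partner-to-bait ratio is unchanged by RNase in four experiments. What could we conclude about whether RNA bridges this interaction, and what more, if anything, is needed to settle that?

An RNase-resistant co-immunoprecipitation is ordinarily ambiguous. RNase A cuts after pyrimidines, so poly(A) can survive, and bound proteins can shield a short bridging fragment. In a lysate, or with proteins purified from cells, digestion would need verifying.

Those objections require RNA to be present, however. Both proteins here come from solid-phase synthesis and have never been in a cell, and the buffer contains only Tris, salt and detergent. There is no source of co-purifying RNA.

Could a reagent supply it? Monoclonal antibody beads are biologically derived, but purified antibody is not a credible source of enough RNA to bridge proteins at 200 nM. Stray contamination would also have to support the same recovery in four experiments, with and without RNase. That is implausible.

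Could the partner simply stick to the beads or antibody? Its absence without bait argues against that. Could the synthetic proteins behave differently from their cellular forms? They could, but that bears on physiological relevance and does not put RNA into the tube.

The supported conclusion is that the two proteins associate without an RNA bridge under these conditions, and confidence in it is high. It rests mainly on the defined composition of the mixture, with the unchanged ratio being just what is expected when RNase has nothing to digest. Whether RNA strengthens or alters the association in cells is a separate question. No additional nuclease, digestion control or RNA assay is needed to settle this one.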